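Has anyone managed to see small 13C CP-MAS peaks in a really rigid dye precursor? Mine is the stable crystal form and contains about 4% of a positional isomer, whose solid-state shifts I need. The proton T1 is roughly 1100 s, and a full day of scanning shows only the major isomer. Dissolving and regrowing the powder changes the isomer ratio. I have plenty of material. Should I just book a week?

CP signals start as proton magnetization, which must rebuild between scans, so a week buys you only about 400 scans. Paramagnetic copper can cut that T1 to around a second without solvent, leaving the polymorph intact.

Add 1.6 mol% anhydrous CuCl2 and ball-mill dry at 30 Hz for 30 minutes. Remeasure T1 and wait 1.3 times that value between scans, for up to about thirtyfold better signal-to-noise in equal time. Evidence across compounds is scarce, so compare powder diffraction before and after, as some solids transform, amorphize or react with copper.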